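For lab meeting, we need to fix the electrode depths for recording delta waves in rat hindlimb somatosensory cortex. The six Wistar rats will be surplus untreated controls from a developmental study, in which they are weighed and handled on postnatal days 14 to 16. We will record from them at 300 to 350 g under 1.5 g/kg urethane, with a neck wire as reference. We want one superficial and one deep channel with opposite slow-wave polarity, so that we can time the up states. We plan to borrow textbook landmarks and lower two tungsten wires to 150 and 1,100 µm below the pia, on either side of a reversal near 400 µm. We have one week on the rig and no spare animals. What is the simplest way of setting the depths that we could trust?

Is there any reason these rats should differ from the textbook animal? They come from a developmental study, but they were untreated, and I see no good reason for brief weighing and handling to move cortical layers by hundreds of micrometres. At 300 to 350 g they are adults, so immature cortex is not a concern either.

Does the anaesthetic undermine the landmarks? Urethane gives the familiar slow oscillation, with up states negative at depth and positive near the surface. It also allows spells of activated cortex, but those remove slow waves from both channels and would not call for different depths.

Could the reference hide the reversal? A neck wire lies outside the cortical generator. It may add heartbeat or distant signals to both channels, but it is a reasonable reference for large local waves.

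How much error can the depths tolerate? The upper wire has 400 − 150 = 250 µm of margin, and the lower has 1,100 − 400 = 700 µm. Hindlimb cortex is roughly 2 mm thick, so the deep tip should sit around layer 5. Dimpling would tend to leave both tips shallower than the reading, which keeps the upper one on the correct side and is unlikely to use up the lower margin. The remaining risk is an unusually shallow reversal or a poor pial zero, leaving the upper signal small.

Would mapping a full profile in each rat be safer? It would cost rig time and add tissue damage to locate a point I only need to straddle. Any failure to straddle it will be visible in the two traces.

So I would use 150 and 1,100 µm as planned, zeroed at the pia. I expect opposite polarity, with up states marked by deep negativity, and I am fairly confident of it. My one precaution is to confirm the inversion on screen in each rat before recording, raising the upper wire slightly if it is flat or in phase.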